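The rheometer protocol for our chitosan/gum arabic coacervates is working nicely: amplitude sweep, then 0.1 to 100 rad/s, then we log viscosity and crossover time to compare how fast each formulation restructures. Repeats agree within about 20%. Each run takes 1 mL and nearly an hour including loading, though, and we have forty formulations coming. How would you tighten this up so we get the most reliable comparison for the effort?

I'd screen all forty with a short test, but rank them by a fitted relaxation time. Coacervates can have a fast mode, attributed to chain motion, and a slow one, attributed to network restructuring. Once the fast mode's viscosity exceeds about a quarter of the slow mode's, crossover time lies nearer the fast time, so it can misrank formulations however well it repeats.

Check whether yours need this by fitting your existing G′ and G″ together to one and two Maxwell modes. If two fit clearly better, use the slower time. If one suffices, crossover time is fine. If neither fits, there may be no single time, so compare tan δ at one frequency.

Save the full protocol for the best six to eight. If fitted times also repeat within 20%, single runs will separate roughly twofold differences, so replicates are best spent on close contenders.

- Run amplitude sweeps only on the softest, the stiffest and one middle formulation, then use a strain comfortably within all three linear ranges, often around 1%.
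- Sweep from 100 down to 0.1 rad/s at five points per decade. Drop the slow bottom decade only if you have reached the viscosity plateau and the slower time is well under 1 s.
- Finish with two minutes of steady shear at about 0.1 to 1 s⁻¹, checking that viscosity is independent of rate and matches the summed mode viscosities.
- Switch to a 25 mm, 1° cone, which needs about 0.1 mL. Keep the larger geometry for runny samples that give too little torque.
- Standardize pH, salt, sample age, centrifugation and temperature, and use a solvent trap. Small pH shifts matter a lot with chitosan.

Allow a fixed rest after loading, starting with five minutes and confirming once that G′ has levelled off. Centrifuge the next sample while the current one runs, and 20 to 30 minutes per formulation should be realistic.

Before committing, check the short method against three formulations you have already measured. Then randomize the order, include a reference formulation each day, and run three independent preparations of each finalist.

Plot fitted time against viscosity for the first ten. If they track closely, viscosity alone may do for screening.

These times describe stress relaxation near rest. If by restructuring you mean recovery after pumping or spreading, add a step test with one minute at 1% strain, one minute well beyond the linear range and five minutes back at 1%, then compare the recovery half-times of G′.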